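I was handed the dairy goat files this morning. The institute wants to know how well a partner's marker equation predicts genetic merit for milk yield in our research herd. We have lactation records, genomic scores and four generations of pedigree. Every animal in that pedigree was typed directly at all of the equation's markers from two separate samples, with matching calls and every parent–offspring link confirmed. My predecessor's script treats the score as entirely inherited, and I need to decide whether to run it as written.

What would make that assumption fail? Imputed or miscalled genotypes, swapped samples and wrong parents all give a score variation that does not follow the pedigree. With such data I would estimate its residual variance, and its residual covariance with yield. But these goats have direct, duplicated calls and confirmed parentage throughout, so those sources are ruled out. The script can stay.

I will exclude any records used in the partner's training and run bivariate REML. Yield gets its usual fixed effects, an animal effect and a residual, plus a permanent environmental effect for repeated lactations. The score gets a mean and an animal effect, with its residual variance fixed near zero and no residual covariance. Genetic effects have covariance G ⊗ A, with G unstructured and A built from the pedigree.

Accuracy is then cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for yield and score. I will report its standard error, which may be wide for one herd, and note why I set the score's heritability to one.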